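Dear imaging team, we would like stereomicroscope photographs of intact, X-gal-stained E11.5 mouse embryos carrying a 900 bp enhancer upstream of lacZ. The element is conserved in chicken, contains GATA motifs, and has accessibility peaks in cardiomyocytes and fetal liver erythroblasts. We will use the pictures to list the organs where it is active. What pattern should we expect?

Your two candidate tissues are immediate neighbours, and one is already coloured before any stain is added. In a surface view of such a pair, signal in the darker member can disappear or seem to belong to the other.

If the enhancer works in both, you may therefore get convincing pictures of a blue heart and nothing else. Whole mounts can miss liver activity at this age, probably because the organ is red with blood and tucked under the heart. Your list would then be one organ short. Accessibility predicts activity only modestly, so we can't promise staining in either place, but that erythroblast peak tells us where to look.

Please order sections as well, however clear the photographs seem, and leave the liver undecided until then. Tell histology explicitly to go from graded ethanol through paraffin:alcohol mixtures into wax, because the usual xylene can dissolve the stain. Ask for 5 µm sections spanning heart and liver, plus a nontransgenic embryo. We will image without counterstain and look for blue inside liver cells, including sinusoidal erythroblasts, on at least two sections.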